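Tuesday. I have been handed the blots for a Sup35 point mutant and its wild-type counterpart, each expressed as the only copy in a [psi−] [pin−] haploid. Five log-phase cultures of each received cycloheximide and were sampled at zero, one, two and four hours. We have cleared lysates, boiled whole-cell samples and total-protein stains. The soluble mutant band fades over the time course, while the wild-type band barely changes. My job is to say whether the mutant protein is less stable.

Can I read a fading soluble band as degradation? I could not in cells carrying a weak prion variant. There, aggregates go on capturing monomer after translation stops, so soluble Sup35 falls without being destroyed, and a steady band can hide extra release. I would then need to judge the mutant against the wild-type decline and see whether inhibiting Hsp104 brought that decline back.

These strains are [psi−], though. They have no Sup35 prion aggregates to capture or release anything, and being [pin−], they are very unlikely to acquire any. A guanidine arm would have no prion fragmentation to block. This is an ordinary turnover measurement, and I will treat it as one.

1. I will confirm that the exposures are within the linear range, since a saturated starting band would hide early loss.
2. I will correct each band for loading with the total-protein stain, which is safer than relying on a reference protein that might itself decay.
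3. For each culture, I will divide every time point by its own zero-hour value. Here, 1 simply means that nothing has been lost.
4. I will do this for both the cleared lysates and the whole-cell samples. Degradation should lower them together, and the whole-cell signal will be my measure of protein remaining.
5. I will plot the natural logarithm of the fraction remaining against time. If the plot is reasonably straight, the decay constant k is the negative of the slope, and the half-life is ln(2)/k.
6. I will compare the five mutant decay constants with the five wild-type ones, using cultures as the replicates, and report the difference with a confidence interval.

If wild type decays too little to give a reliable half-life, I will report it as longer than four hours instead of extrapolating. If the mutant's decay is significantly faster, I will conclude that it is less stable under these conditions.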